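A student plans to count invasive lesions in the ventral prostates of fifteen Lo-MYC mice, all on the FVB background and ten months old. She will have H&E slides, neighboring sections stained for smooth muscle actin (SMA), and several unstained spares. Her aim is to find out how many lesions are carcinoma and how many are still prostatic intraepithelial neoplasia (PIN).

1. Why does the usual reading, that lost SMA means cancer, fall short?

It risks overcounting. Cribriform PIN here often loses nearly all its SMA while keeping some basal cells.

2. Is a gland with a complete SMA gap and remaining basal cells already invading?

That is unresolved, so she should record the gap.

3. How should she score?

A workable approach, without proven gains in accuracy, is to require stromal extension and stain spares for p63 or keratin 5. She should report buds entering stroma as apparent microinvasion, separately from unequivocal carcinoma, whose infiltrating glands lack basal cells on deeper sectioning too.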